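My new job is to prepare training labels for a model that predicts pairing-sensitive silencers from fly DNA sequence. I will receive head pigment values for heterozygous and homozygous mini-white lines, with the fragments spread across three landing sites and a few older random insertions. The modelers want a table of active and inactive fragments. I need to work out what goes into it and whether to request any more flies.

The model will learn whatever mistakes I put in the labels, and false negatives are my main worry. At some Drosophila landing sites, mini-white with nothing attached yields several times to around ten times more pigment in homozygotes. If an empty reporter rose sixfold and a test line twofold, a doubling rule would label the fragment inactive, although its homozygotes had a third of the predicted pigment.

So I need empty-reporter heterozygotes and homozygotes at each of the three sites, matched to the test flies for age and sex. One site's control cannot stand in for another's. From background-subtracted values I will calculate:

Score = (test heterozygote/test homozygote) ÷ (empty heterozygote/empty homozygote).

Scores near 1 indicate little or no pairing-sensitive silencing, and higher ones are read as silencing, though they do not alone prove that pairing causes it. Each row will carry its site and all four values.

The random insertions lack same-site controls, so I will list their pigment unscored, noting paler homozygotes as qualitative evidence. I will request the three control lines before labeling anything.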